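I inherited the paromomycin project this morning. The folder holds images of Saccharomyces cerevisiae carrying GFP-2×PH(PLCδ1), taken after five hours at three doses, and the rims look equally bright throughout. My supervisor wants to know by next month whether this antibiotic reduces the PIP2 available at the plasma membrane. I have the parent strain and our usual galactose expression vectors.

I should partly deplete PIP2 and then repeat the treatment. With a full supply of lipid, the probe probably outcompetes a modest binder, so those bright rims do not rule anything out.

I need myristoylated p110α for microscopy, plus its kinase-dead counterpart. The CAAX version would strip too much. I must also check the parent for kanMX, since aminoglycoside cross-resistance could spoil everything.

Raffinose cultures will get 2% galactose for five hours, with or without drug. Once the enzyme alone gives intermediate labeling, I will count over 100 cells in each of the four groups, on at least three occasions. I am looking for paromomycin to remove more percentage points of rim-positive cells from the active strain than from the dead one.

For probe-free evidence, I will compare drug sensitivity with soluble p110α and its inactive control on the same galactose plate.

The only precedent I have is neomycin, so paromomycin may differ. Even if both readouts agree, I cannot call it sequestration until I measure total PIP2.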